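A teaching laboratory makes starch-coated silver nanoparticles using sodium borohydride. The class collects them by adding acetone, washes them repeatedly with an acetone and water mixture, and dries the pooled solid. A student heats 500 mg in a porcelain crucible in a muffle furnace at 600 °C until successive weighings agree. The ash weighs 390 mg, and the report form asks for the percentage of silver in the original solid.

**1. What does the ash weight establish?**

It shows that silver cannot exceed 390/500, or 78%. Constant weight does not identify what remains.

**2. What else could survive both washing and firing?**

Sodium borate, formed from the borohydride, can stay with the particles because it dissolves poorly in acetone-rich washes. Firing merely drives off its water.

**3. How should the student find the true percentage?**

She should digest weighed, unfired powder in nitric acid, quantify silver by atomic absorption, and calculate 100 × silver mass / powder mass.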